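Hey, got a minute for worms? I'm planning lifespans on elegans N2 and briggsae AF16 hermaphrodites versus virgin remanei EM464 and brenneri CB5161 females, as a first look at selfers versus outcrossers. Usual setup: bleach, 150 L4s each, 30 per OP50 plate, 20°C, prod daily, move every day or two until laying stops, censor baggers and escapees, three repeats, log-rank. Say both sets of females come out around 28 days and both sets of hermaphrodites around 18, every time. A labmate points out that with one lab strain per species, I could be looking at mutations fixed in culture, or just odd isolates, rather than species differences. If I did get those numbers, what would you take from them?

From L4 onwards, the two kinds of worm lead different lives. A hermaphrodite fertilises her own eggs, lays a few hundred and is lifted to fresh plates several times. A virgin female holds her oocytes and waits, and she stays virgin as long as no male slips through the picking. Could reproduction and handling cost ten days? That is unlikely. In elegans, simply preventing self-fertilisation has little effect on lifespan, gentle transfers do little harm, and deaths from bagging are censored here. The large reproductive cost comes from mating and exposure to males, which neither group experiences.

The waiting female also roams in search of a mate, so more females may climb the wall and be censored. To create a gap of over 50%, however, those losses would have to be heavy and fall mostly on worms destined to die young. Restlessness in early adulthood is unlikely to select that strongly.

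The labmate's point has a basis, since N2 carries laboratory adaptations and isolates do vary. But ten days is large beside the few days that typically separate wild-type elegans isolates, and independent quirks would have to push four strains into two matching pairs. Inbreeding in culture also tends to weaken outcrossers, which would narrow this gap. Repeats of the same strains cannot exclude odd isolates, but they are an improbable explanation for the whole pattern.

Those numbers would therefore show that these virgin females live about 55% longer than these hermaphrodites under standard conditions, most likely reflecting real species differences. That is a sound first look, and two or three wild isolates per species would probably confirm it. The result would fit an association between outcrossing and longer life, although four species cannot establish that mating system is the cause, and the 28 days should not be extended to mated females.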